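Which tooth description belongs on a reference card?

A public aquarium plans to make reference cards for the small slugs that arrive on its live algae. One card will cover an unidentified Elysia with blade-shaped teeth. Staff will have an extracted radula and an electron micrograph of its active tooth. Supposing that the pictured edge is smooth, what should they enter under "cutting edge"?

One smooth tooth cannot settle the entry. Elysia aowthai can combine smooth and finely denticulate teeth within a radula, and limited material shows denticles on an older tooth despite a smooth-looking active one. Nobody knows why, or whether your species does likewise. Return the specimen to the scanning electron microscope and check all clean, undamaged edges in the ascending and descending limbs. If you find a mixture, picture both states with their positions, and don't distinguish the species by denticulation alone. Enter "smooth", with your coverage, only if every edge agrees.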